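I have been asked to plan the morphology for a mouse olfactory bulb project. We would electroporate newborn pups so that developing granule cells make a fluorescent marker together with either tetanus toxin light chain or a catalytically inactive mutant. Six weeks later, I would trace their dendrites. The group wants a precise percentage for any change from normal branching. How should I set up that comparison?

My first thought is to divide the active group's mean by the mutant group's mean. That gives the change from normal only if the mutant cells are normal, and nothing in this design would tell me whether they are.

There is thin evidence that an inactive tetanus toxin construct can slightly alter branching in one fly interneuron when expressed through most of development. Nobody knows why. I can't assume it happens in mice, but it is a risk I can check. The arithmetic applies anywhere: a control that moves along with the treatment makes the effect look smaller.

So I need some littermates to receive the marker alone, with the same promoter and procedure. I'll have the images coded and count branch points in well-isolated cells. Then I'll estimate active versus marker, mutant versus marker and active versus mutant, with confidence intervals that account for cells sharing a mouse. The mutant still earns its place, since it shows what intact toxin adds beyond a nearly identical protein.

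I'll request three groups and calculate the percentage against the marker-only animals.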